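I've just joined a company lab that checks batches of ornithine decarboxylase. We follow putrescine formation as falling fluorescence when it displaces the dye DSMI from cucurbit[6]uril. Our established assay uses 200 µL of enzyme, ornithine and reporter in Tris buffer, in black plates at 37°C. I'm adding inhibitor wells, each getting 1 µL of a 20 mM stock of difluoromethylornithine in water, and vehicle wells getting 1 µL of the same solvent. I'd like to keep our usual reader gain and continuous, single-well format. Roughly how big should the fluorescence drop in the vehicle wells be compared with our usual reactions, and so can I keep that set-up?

The reader measures light from DSMI, which is brighter while held by cucurbit[6]uril. The enzyme makes putrescine, putrescine displaces the dye, and the signal falls. For your vehicle wells to behave differently from the usual reactions, the addition would have to change either how quickly putrescine is made or how the reporter responds to it.

Start with the volume. Adding 1 µL to 200 µL dilutes everything by about half a percent. That slightly lowers the enzyme, substrate and reporter concentrations, but the effect should be lost within ordinary pipetting variation. The change in liquid height is similarly trivial, and so small a drop will not appreciably cool a well at 37°C.

Next, think about what the liquid is. An organic solvent might affect the enzyme or the dye's fluorescence, and added salts can compete for the openings of cucurbituril. Your vehicle is water, which brings neither problem and will not shift the pH of the Tris buffer. Any competition from Tris or ornithine is already part of your established assay.

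The inhibitor wells will contain about 100 µM difluoromethylornithine. It resembles ornithine, so it is reasonable to wonder whether it displaces dye, but the carboxylate makes such amino acids much poorer guests than putrescine. In any case, none enters the vehicle wells. It inactivates the enzyme over time, so inhibited traces may fall at first and then flatten, which continuous reading shows well. Slower putrescine formation keeps the signal between your usual starting and finishing levels, a range your gain already covers.

Expect the vehicle wells to show essentially the same fluorescence drop as your usual reactions, about 100% of it, at the same rate within normal scatter. I am very confident of this. Keep your usual gain and continuous, single-well format.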